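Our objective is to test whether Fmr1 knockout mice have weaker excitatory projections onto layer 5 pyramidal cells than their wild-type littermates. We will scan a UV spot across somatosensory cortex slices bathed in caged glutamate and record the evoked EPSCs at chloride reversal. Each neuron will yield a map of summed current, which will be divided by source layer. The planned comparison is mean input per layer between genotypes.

Genotypes will be compared with parvalbumin (PV) interneurons silenced. Flashes fire these cells first, apparently preventing excitatory spikes unevenly across layers, so altered inhibition could mimic weaker wiring despite the clamp. GABA-A blockers would cause epileptiform activity.

We will express halorhodopsin in PV cells and map each neuron with and without 593 nm light, from 7 ms before until 60 ms after each flash, verifying that labeled cells stop spiking. Silenced maps will provide lower-bound connectivity estimates. Because existing evidence is limited, we will report silenced-to-control ratios for every layer and genotype.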